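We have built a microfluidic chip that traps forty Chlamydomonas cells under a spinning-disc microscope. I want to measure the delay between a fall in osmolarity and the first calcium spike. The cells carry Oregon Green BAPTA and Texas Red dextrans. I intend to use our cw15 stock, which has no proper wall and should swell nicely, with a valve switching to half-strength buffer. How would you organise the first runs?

Calcium spikes after dilution are a response of walled Chlamydomonas, and wall-deficient cells may give none, even though they can be the more sensitive to salt. Trapping them on a chip does not change that, so cw15 could leave you with no delay to measure.

Load a walled wild type, and put cw15 in a neighbouring channel if it still interests you. That also checks the strain difference, for which the evidence is limited and the cause unknown. The wall seems to do little to restrict water entry.

Replace the half-strength buffer too, because it is too mild. Start in 5 mM HEPES, pH 7.4, with 1 mM KCl and about 300 µM free Ca²⁺, then switch sharply to deionized water with 50 µM CaCl₂. Define time zero by its arrival at the traps.

Acquire 3-5 frames per second. Mark onset where the green/red ratio first stays more than 3% above its fitted baseline for two frames, since peaks reach only about 6%. Use buffer-to-buffer switches to check for valve artefacts. Expect half or more of walled cells to respond, after roughly fifteen seconds.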